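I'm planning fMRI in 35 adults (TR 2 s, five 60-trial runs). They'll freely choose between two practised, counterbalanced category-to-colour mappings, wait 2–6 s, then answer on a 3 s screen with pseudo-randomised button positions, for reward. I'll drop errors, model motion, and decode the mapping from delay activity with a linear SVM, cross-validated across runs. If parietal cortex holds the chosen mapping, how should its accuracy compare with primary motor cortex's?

I picture what a participant does on each trial. She picks a mapping, holds it for 2–6 s, then sees the screen, works out the colour, finds its button and presses. The unpredictable wait and the reward encourage her to choose early and stay ready, and a few seconds is an easy span over which to hold a practised rule. She should usually be in the intended state during the delay.

Could she also be preparing a finger? Because button positions are pseudo-randomised, knowing the mapping does not tell her which movement she will need. The sluggish BOLD signal will blend some response activity into the delay estimate, but that activity should be about the same for both mappings, and the variable delay helps separate the two. Motor cortex therefore has little to offer the classifier.

She might find one mapping harder and answer more slowly with it. Counterbalancing would not fully remove this, because a classifier trained within each person can exploit a difference in either direction. However, it would need to be consistent across runs and large enough to alter the delay estimates. With two practised, structurally equivalent mappings, I would guess at differences of tens of milliseconds, against trial-to-trial variation of hundreds, arising after the period being decoded. That is unlikely to drive the result, and checking whether individual reaction time differences predict decoding accuracy would be easy.

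If parietal cortex holds the chosen mapping, I expect it to decode modestly but reliably above chance across the group, at roughly 53–60%, while primary motor cortex stays near 50%. I would use balanced accuracy, since free choices may be uneven, and test the parietal-minus-motor difference directly within participants. The design supports that comparison as planned.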